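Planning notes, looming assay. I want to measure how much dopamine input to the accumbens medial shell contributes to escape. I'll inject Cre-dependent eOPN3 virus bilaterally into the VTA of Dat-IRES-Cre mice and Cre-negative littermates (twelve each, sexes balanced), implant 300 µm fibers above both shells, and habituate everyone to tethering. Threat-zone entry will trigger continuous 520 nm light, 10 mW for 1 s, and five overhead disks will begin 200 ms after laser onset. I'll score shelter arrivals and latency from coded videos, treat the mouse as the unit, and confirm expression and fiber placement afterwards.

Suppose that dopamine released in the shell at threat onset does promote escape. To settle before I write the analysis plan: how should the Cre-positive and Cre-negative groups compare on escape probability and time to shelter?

eOPN3 is a Gi/o-coupled opsin that suppresses transmitter release from illuminated terminals. Inhibition builds over a fraction of a second and takes minutes to recover, so a 1 s pulse should be taking effect as the first disk appears and cover the rest of the sequence. Trials need several minutes between them. Cre-negative littermates receive the same surgery, tether and light without functional opsin.

Could the mice simply become too sluggish to run? That would require a substantial motor deficit within seconds, which I would expect from broad dopamine loss involving the dorsal striatum. Here suppression is partial, centered on the medial shell and begins only at zone entry, so the ability to run should be preserved.

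If shell dopamine promotes escape, Cre-positive mice should reach shelter on a smaller proportion of trials and take longer when they do. I expect escape to be reduced but still present, since the collicular and periaqueductal gray pathways remain intact. I'll compare per-mouse escape probability and latency, treating non-arrivals as censored at the trial cutoff.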